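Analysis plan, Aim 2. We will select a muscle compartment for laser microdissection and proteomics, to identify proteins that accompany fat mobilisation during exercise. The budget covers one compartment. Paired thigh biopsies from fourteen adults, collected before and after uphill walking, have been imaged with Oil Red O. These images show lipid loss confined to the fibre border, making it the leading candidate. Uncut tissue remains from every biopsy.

Compartment selection will wait for confirmation of where lipid is lost. Oil Red O overrepresents the border and can miss depletion in the interior, so following it could spend the budget on a staining artefact. We will stain new paired sections with BODIPY 493/503, compute 100 × stained area / region area for both compartments, and test the region-by-time interaction. Depletion will justify choosing the border only if it is greater there; similar losses will favour sampling whole fibres. Because BODIPY is not proven unbiased, electron microscopy will be sought for ambiguous results.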